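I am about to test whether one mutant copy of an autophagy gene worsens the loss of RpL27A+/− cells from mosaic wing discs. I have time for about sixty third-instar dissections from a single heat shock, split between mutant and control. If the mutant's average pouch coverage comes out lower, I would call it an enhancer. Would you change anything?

Yes, split those sixty into 15 males and 15 females per genotype, taking each genotype's larvae from one vial. Males have lower Minute coverage, so a male-heavy mutant sample could masquerade as an enhancer. Do Minute cells fall further behind their neighbours in growth in males? My best guess is that they do, though timing or accumulated cell loss could contribute instead.

Check male against female coverage first, and score border death as its own readout. Call the mutation an enhancer of coverage loss only if it lowers coverage against same-sex controls.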